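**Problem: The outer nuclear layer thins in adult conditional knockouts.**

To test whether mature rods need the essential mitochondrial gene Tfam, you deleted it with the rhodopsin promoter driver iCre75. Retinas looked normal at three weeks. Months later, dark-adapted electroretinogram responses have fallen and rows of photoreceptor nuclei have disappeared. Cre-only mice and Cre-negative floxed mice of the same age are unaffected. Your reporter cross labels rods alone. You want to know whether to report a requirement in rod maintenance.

**Likely cause:** Rods are failing because they have lost Tfam. The straightforward interpretation is appropriate.

**Reasoning:** Removing a housekeeping gene can mislead when Cre also acts in other tissues that depend on it. That happens with the embryonic 12-kb Crx-Cre transgene, which reaches the pigment epithelium and parts of the brain, and it is why the 219-kb BAC-Crx-Cre is preferred for early deletion. Your driver acts in postnatal rods, as the labeling supports. Changing to a Crx line would add developmental effects to an experiment about maintenance.

**Action:** Keep the colony and complete the usual characterization.

1. Confirm TFAM loss in rod inner segments by staining sections. Other retinal cells retain the protein and can obscure the change in a lysate.
2. Count nuclear rows at matched distances from the optic nerve at several ages.
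3. Compare a-wave amplitudes with both control groups, treating each mouse as one replicate.

Report that rods need Tfam for long-term survival. Describe any later cone decline separately, because cones commonly die after rods are lost.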